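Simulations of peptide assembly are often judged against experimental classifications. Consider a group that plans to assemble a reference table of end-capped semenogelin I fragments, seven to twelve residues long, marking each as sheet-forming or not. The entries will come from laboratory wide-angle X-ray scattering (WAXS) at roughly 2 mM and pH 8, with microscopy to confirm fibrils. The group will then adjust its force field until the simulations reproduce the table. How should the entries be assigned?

Assign the entries by amide I infrared spectroscopy. It is tempting to mark every sample lacking the 4.8 Å strand reflection as negative, but fragments of about 7–9 residues in this family can form β-sheet fibrils that show a peak near 6 Å instead. The table could then put the minimum sheet-forming length about three residues too high, and fitting to it would train the force field to suppress real sheets.

1. Convert the peptides to chloride salts, for example by repeated freeze-drying from dilute hydrochloric acid. Residual trifluoroacetate obscures the amide I region.

2. Make a single D₂O preparation of each fragment, allow it to assemble, and split it for infrared and WAXS on the same day. The split matters because samples that differ in counterion, solvent or age could also differ in structure. It matches concentration and acidity as well.

3. Establish fibrils by cryo-electron microscopy or small-angle scattering. Neither technique gives secondary structure.

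4. Record the infrared spectrum with aggregates in the beam and subtract the buffer. A strong, narrow band near 1620 cm⁻¹ indicates β-sheets, even when there are also signals at 1640–1660 cm⁻¹. Less extended sheets can absorb at 1630–1635 cm⁻¹.

5. Collect WAXS, again with aggregates in the beam, and calculate spacings as d = 2π/q. A 4.8 Å reflection, near 1.31 Å⁻¹, remains good evidence of β-structure when present.

6. Keep separate columns for fibrils, the infrared assignment and the observed spacings. Enter a sample with fibrils and the sheet band, but no strand peak, as β-sheet fibrils with no detectable 4.8 Å reflection.

Do not make 6 Å a target distance between simulated sheets. Stacking is one possible source of that peak, but another lattice spacing or a coexisting crystalline form could also produce it. Fit the force field to the infrared assignments.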